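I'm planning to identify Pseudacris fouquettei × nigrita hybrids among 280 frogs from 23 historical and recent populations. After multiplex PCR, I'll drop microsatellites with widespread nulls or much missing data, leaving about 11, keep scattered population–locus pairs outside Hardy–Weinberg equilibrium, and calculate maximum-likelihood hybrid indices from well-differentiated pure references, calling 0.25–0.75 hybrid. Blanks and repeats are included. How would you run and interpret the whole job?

I first ask what the index assumes: informative reference frequencies and reliably amplified alleles. Microsatellites work best on intact DNA from their source species, so older samples or cross-species primer mismatches could hide alleles and make hybrids look purer. Dropping null-prone loci and repeating genotypes addresses most of that, provided the repeats cover historical samples.

Would retaining Hardy–Weinberg departures hurt? Admixture itself produces them, and the index does not require equilibrium within the sampled population. One miscalled allele among 22 shifts it by roughly 0.05, affecting mainly borderline frogs. Serious bias would need several loci failing in the same direction, which scattered departures do not suggest. I would keep them.

I would therefore proceed as planned, binning alleles consistently, checking blanks, and comparing missingness and repeat agreement by collection period. Then I would estimate reference frequencies, calculate each index with its confidence interval, and report hybrid proportions by population and period. I would read 0.25–0.75 as substantial mixed ancestry, flagging intervals that cross a cutoff. That should capture F1s and most F2s, but only about half of first backcrosses and few later ones. Frogs outside it are parental-like, and intermediate frogs need high interspecific heterozygosity to suggest F1 status.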